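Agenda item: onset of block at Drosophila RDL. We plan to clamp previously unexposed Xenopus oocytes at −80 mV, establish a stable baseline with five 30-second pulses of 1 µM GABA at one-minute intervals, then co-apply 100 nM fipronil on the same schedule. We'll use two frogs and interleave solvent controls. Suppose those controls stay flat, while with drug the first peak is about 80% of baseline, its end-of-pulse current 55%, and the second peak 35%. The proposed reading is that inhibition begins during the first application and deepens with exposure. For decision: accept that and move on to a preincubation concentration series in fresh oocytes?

The 55% figure is the one that needs most care, because RDL current can sag during a 30-second GABA pulse through desensitization or a shift in the chloride gradient. If it is measured against the baseline end-of-pulse current, it shows block developing within the pulse. If it is measured against the baseline peak, it includes some ordinary sag. The proposed reading survives either way, however. The first peak is already down to 80%, which places the onset within the first application, and the second is at 35%, which shows deepening in a like-for-like comparison.

Could the peaks have fallen that far without fipronil? Rundown, incomplete recovery between pulses and cumulative chloride depletion would all appear in the solvent controls, which run on the same schedule and stay flat. Those controls also dispose of a vehicle effect, and the five stable baseline pulses show that each treated oocyte was behaving beforehand. Block left over from an earlier treatment is excluded because the oocytes were previously unexposed. Two frogs would be thin for estimating variation between batches, but they are reasonable for a qualitative conclusion about an effect this large.

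What the experiment leaves open is why inhibition deepens. Slow binding, accumulation of a lipophilic drug in the membrane and a preference for opened channels could each produce this pattern, and solution exchange may contribute to the earliest part. That would matter if you were claiming use dependence or reporting a binding rate. Saying that inhibition deepens with exposure is compatible with all of them, so you needn't separate them before proceeding.

The next step also follows sensibly from these numbers. Block is clearly still developing at the first peak, so a series based on brief co-application would understate potency, and preincubation gives the drug time to act. Fresh oocytes keep fipronil's slow washout from carrying one concentration into the next.

If the results come out as described, accept the reading as worded and move on to the preincubation concentration series.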